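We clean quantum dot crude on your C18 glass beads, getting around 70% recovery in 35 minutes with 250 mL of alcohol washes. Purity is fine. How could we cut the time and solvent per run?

I'd cut the washes first, since good purity suggests you have some margin. Collect one run's washes in 25 mL fractions and check each by evaporated residue or NMR. Stop one fraction after the impurities reach your acceptable level. If that is 125 mL, you have halved both wash solvent and wash time.

Next, try portions of one or two bed volumes, pushing each out with nitrogen so it doesn't contaminate the next. If octadecene is the last impurity to clear, replace the later methanol washes with a short ethanol wash, or add 10 to 30% isopropanol or acetone to them. These dissolve it better, but back off if the waste shows dot absorbance or fluorescence. Use methanol for loading and the first wash, because the dots are held in an oily film on the beads, and dissolving that oil too early weakens capture.

Then raise the wash flow by about half. If you need more solvent to reach the same purity, dissolution is limiting, and a 30 second soak per portion should work better. Keep loading and elution at their present speeds to protect recovery.

If the dots occupy only the top of the bed, try a third less packing, with proportionally smaller washes. You can also reuse the last, nearly clean methanol wash as the next run's first wash for the same material.

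Change one thing at a time on a single crude batch, comparing purity, recovery and quantum yield with your current method.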